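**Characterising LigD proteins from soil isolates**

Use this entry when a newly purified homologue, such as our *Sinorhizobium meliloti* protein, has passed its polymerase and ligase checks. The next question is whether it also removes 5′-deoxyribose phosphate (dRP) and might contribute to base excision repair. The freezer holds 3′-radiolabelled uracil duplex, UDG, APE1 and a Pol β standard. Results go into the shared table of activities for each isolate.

DNA cut by UDG and APE1 has a one-nucleotide gap, which *Bacillus subtilis* LigD must have filled before it detectably removes dRP. That requirement is known for just this enzyme, so test each homologue both ways.

1. Set up the cut duplex in 0.6 mM MnCl₂ without surplus EDTA. Compare no nucleotide with 10 µM templated dNTP or NTP, because preventing synthesis may conceal activity even when Pol β succeeds.
2. Also anneal two abutting strands that cover a template completely. The 3′-labelled downstream strand needs one additional, unpaired 5′-phosphorylated deoxyuridine. UDG turns this into a dangling dRP, bypassing synthesis.
3. Test that construct without nucleotides, with and without manganese, to separate metal dependence from filling.
4. Use 60 nM protein and 0.5–1 nM DNA at 30°C for 30 minutes. Protect the fragile remaining dRP with fresh 100 mM NaBH₄ on ice before 20% urea-PAGE.
5. Score phosphorylated, adenylated and sealed products together against blanks, since ligase consumes the initial product.
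6. Record a filling requirement if release occurs only with nucleotide or on the pre-filled construct. Never enter a negative from the unfilled gap alone.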